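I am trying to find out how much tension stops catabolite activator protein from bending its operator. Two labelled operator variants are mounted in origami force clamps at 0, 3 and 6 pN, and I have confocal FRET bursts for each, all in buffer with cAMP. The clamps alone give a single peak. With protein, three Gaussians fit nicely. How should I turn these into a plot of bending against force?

Ordinarily you would count both new peaks as bending, but a middle peak can be background that requires protein and origami together. Before assigning it, measure both labelled operators as free duplexes with protein under matching conditions. If it is absent there, yet persists for both operators at every force including zero, give it a Gaussian of fixed area, estimated from well-resolved normalised histograms. Then plot A_bent/(A_bent + A_unbent), excluding the middle area. Should the duplexes show it too, or should it vary systematically with force, keep its area free and investigate its origin.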